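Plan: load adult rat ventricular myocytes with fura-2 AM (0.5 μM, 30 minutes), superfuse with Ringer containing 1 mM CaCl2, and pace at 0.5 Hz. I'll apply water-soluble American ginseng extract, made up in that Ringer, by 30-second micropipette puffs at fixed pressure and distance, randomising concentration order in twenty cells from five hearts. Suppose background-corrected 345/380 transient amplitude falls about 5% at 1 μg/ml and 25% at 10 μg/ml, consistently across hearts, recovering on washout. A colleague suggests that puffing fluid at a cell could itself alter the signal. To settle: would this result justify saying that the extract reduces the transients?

Let's draw the two puffs side by side and see what changes between them. Your colleague's mechanism is real, since a jet can deform a myocyte, shift it in the recording window or briefly change its temperature. But pressure, distance, duration and carrier Ringer are the same at both concentrations, so those disturbances should be the same too. To explain the result, puffing would have to produce a 25% fall with one solution and only 5% with the other. Even if we blame the entire low-dose response on the puff, roughly 20 percentage points remain attributable to the extra extract. Randomised order and recovery on washout also argue against rundown or bleaching creating that difference.

Could the extract alter the solution or the optics without affecting the cell? At 10 μg/ml, even small molecules of around 200 daltons would total only about 50 μM. That is negligible osmotically and, even with one-to-one binding, would remove only about 5% of the 1 mM calcium. The real fraction is probably far smaller. Absorption through such a thin, dilute layer should also be tiny. Extract fluorescence would have to be a sizeable share of the cell's fura-2 signal to compress the ratio by a quarter, which is unlikely at this concentration and would show as an abrupt step in the raw channels.

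So yes, we would be justified in saying that the extract reversibly reduces paced calcium transient amplitude in these myocytes, by about 25% at a pipette concentration of 10 μg/ml. A Ringer-only puff would tell us whether the small 5% fall at 1 μg/ml is itself an extract effect, and would refine the size of the larger one, but the main conclusion doesn't depend on it.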